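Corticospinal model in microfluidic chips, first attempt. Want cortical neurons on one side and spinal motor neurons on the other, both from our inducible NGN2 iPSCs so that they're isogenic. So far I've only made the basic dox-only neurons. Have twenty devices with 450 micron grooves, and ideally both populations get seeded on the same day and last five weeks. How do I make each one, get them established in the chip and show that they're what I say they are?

Pattern both populations before induction, since patterning alongside doxycycline gives weak forebrain identity. Give six days of 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, in E6 for one day and then N2B27.

- For cortical neurons, omit vitamin A.
- For motor neurons, add 1 µM retinoic acid from day 0 and 250 nM SAG from day 1.

Wash, give 2 µg/mL doxycycline for two days, and seed both on day 8.

Coat chips with poly-D-lysine and 10 to 20 µg/mL laminin, checking for bubbles. Load roughly 50,000 cells in 5 µL per side with ROCK inhibitor, and allow 20 minutes before filling the reservoirs. Half-change standard Neurobasal with vitamin A-free B27, BDNF and GDNF (10 ng/mL each) every two to three days. Avoid Neurobasal Plus/B27 Plus for the first week, when it can push cortical neurons toward a posterior identity. Include doxycycline and 500 nM RO4929097 for five days, then stop remaining progenitors with 1 µg/mL mitomycin C for one hour and wash out. Astrocytes and a humidified outer dish help cultures last five weeks.

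Your grooves exclude most dendrites, but axons cross both ways, so label the populations with different fluorophores beforehand. Pilot four devices, with sister coverslips and dox-only controls.

- Confirm cortical identity with FOXG1, TBR1 and vGLUT1, plus low HOXA1 and PRPH. CTIP2-positive cells may be few, so call them cortical-like.
- Confirm motor identity with HB9 and ISL1 early, ChAT later, and HOX qPCR.
- Show connectivity by stimulating cortical neurons optogenetically while imaging motor neuron calcium, then blocking with CNQX and AP5.

If motor identity is weak, make OLIG2-positive progenitors from the same line with small molecules, starting about two weeks earlier.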